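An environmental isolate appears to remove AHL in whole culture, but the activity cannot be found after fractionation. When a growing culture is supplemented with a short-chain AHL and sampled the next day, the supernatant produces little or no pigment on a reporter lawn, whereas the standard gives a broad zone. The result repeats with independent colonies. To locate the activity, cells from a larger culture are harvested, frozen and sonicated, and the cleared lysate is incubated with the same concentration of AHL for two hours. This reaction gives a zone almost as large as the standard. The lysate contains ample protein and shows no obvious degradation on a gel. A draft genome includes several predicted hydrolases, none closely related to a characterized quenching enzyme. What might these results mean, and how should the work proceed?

The first possibility to exclude is that the culture destroys AHL by turning the medium alkaline. Short-chain AHLs hydrolyse readily overnight at pH 8 or above, which would explain both results. Measure the final pH, then repeat with 50 mM MOPS at pH 6.8, alongside sterile medium adjusted to each pH. Comparable loss in alkaline sterile medium, with none in the buffered culture, indicates a chemical cause. Some media, such as seawater R2A, can abolish the signal without cells. If yours does so even when buffered, assay washed cells in PBS, checking that AHL incubated in PBS alone still gives a broad zone.

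If removal persists at neutral pH and requires cells, the lysate assay may simply be too short. Two hours is not comparable with overnight growth, and zone size is insensitive to partial loss. Alternatively, the enzyme may have been discarded with the debris or medium, damaged during preparation, or never induced.

Grow cells with AHL, then compare washed cells, filtered supernatant, fresh uncleared lysate, cleared lysate and resuspended pellet at matched culture equivalents. Incubate each with 10 µM AHL, sampling at 0, 2, 6 and 24 hours against boiled and buffer controls. Activity confined to intact cells suggests a fragile or cofactor-dependent enzyme, so try gentler lysis and added NADH or NADPH.

Acidify depleted samples to pH 2 overnight and neutralise before assay. Restored signal indicates ring opening by a lactonase or alkali, while no recovery suggests an acylase or further metabolism, which LC-MS can help resolve. Leave the predicted hydrolases until an active fraction narrows the candidates.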